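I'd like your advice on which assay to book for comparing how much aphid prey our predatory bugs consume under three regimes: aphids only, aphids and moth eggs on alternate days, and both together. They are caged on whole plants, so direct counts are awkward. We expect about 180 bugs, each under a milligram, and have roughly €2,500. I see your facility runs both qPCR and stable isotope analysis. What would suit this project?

I would book stable isotope analysis, using aphids labelled with nitrogen-15. The label accumulates in the bugs, giving a measure of intake over several days. qPCR mainly reflects the size and timing of the last meal, so your alternating group would look very different depending on the sampling day.

Rear the aphids on separate plants fed nitrogen-15 fertiliser, starting at about 2 to 5 atom percent for two weeks. Offer them on unlabelled plants and replace them every day or two, as their label will dilute. Run the trial for six to eight days, starting half the alternating cages on each food. Hold the bugs for 24 hours with water only, freeze, dry at 60 °C for 48 hours and weigh whole into tin capsules.

The main constraint is size. A bug this small may contain only 10 to 25 micrograms of nitrogen, below many routine requirements, so confirm the minimum when booking and declare the enrichment. Pilot about 15 samples first. You may need to pool three to five bugs from each cage, giving 12 to 20 samples per regime. Treat the cage as your replicate, and include unlabelled bugs, moth eggs and aphids recovered from the cages, packing enriched material separately.

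Use the pilot to check that the label is measurable on both mixed diets. Bugs well fed on moth eggs can largely pass up poorer prey between egg meals, so the alternating group may eat well under half as many aphids as the aphid-only group, and those offered both fewer still.

At a rough planning figure of €10 to €20 per sample, subject to a quote, 90 samples including the pilot and references would cost €900 to €1,800, leaving room for the label.

Compare aphid-derived nitrogen per bug, since the percentage alone reflects diet composition. Excretion and egg laying remove label, so use same-age nymphs or males if possible. To estimate aphid numbers, calibrate against counted consumption in small dishes under each regime.

Choose qPCR instead if your real question is who fed recently, and allow for a digestion time course. If labelling is impractical, natural carbon isotope differences may suffice, provided a pilot shows the foods differ by several per mil, though they could miss low aphid intake on the mixed diets.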